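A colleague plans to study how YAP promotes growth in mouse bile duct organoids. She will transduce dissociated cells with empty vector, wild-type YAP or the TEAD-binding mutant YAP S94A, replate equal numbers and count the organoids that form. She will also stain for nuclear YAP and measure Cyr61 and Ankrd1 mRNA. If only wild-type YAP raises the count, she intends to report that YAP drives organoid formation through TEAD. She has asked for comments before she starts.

Most people would begin as she does, comparing the two forms of YAP and crediting any difference to TEAD. But an inactive S94A shows only that the mutated region of YAP is needed.

In human MCF-10A mammary epithelial cells, S94A fails to induce IL6 or mammospheres, yet depleting TEAD in cells overexpressing wild-type YAP increases both, even as canonical TEAD targets fall. The mutation also weakens YAP's association with serum response factor (SRF), so it disturbs more than one partnership. Her controls would miss this, because a mutant can enter the nucleus and fail to induce TEAD targets while having lost other interactions too. It is not established that the same mismatch occurs in bile duct cells, so she should test the TEAD requirement directly in her organoids.

1. Keep the planned comparison, which tells her whether this region of YAP matters.
2. Choose shRNAs against the mouse TEADs her cells express. Targeting TEAD1, TEAD3 and TEAD4 together works in MCF-10A, but she needs reagents that match her own cells.
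3. Give cells overexpressing wild-type YAP either TEAD shRNA or control shRNA. This is the most important addition, because it lowers the partner while leaving YAP's binding surfaces intact.
4. Give empty-vector cells the same two shRNA treatments. Knockdown also reduces whatever TEAD does without YAP, and these cultures will expose a shift in baseline growth.
5. Confirm that Cyr61 and Ankrd1 fall with TEAD shRNA.
6. Count organoids in all four groups, comparing each YAP culture with the empty-vector culture that received the same shRNA.

If knockdown removes the gain produced by YAP, she has support for a TEAD requirement. If YAP still raises the count, she should report that the region around serine 94 is needed and leave TEAD dependence out of her conclusion.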